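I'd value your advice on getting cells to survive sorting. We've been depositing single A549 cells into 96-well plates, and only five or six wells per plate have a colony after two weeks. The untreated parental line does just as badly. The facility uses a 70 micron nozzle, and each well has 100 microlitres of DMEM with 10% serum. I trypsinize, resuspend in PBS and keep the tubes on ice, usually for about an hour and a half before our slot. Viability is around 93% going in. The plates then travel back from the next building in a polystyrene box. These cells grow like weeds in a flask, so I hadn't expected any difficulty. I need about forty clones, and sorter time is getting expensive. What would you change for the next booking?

I'd switch to a 100 micron nozzle at about 20 psi and shorten the wait in PBS. A549s are large cells, and the high pressure used with a 70 micron nozzle can do damage that your pre-sort viability won't reveal. Ask for a low flow rate and single-cell mode, with doublet exclusion and a viability dye.

Harvest a 60 to 70% confluent flask as close to the slot as possible, ideally within 30 minutes. Quench the trypsin, resuspend at about a million cells per mL in calcium- and magnesium-free PBS with 2% serum, 25 mM HEPES and 1 mM EDTA, and strain.

The next suspect is the medium, because DMEM turns alkaline quickly outside the incubator and lone cells get no help from neighbours. Fill wells with 150 to 200 microlitres of half fresh, half filtered conditioned medium, with 20% serum and 15 to 25 mM HEPES. Equilibrate the plates in the incubator, seal them for transport and return them promptly. Leave them for a week before feeding, and fill the outer wells with PBS to limit evaporation.

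The droplets could also be missing the liquid. Have the operator check alignment by sorting onto a lid, including the corner positions, and spin the plates at 100 g for a minute after sorting.

To tell these apart, hand-plate some of the same suspension at 0.5 cells per well in two plates, taking one on the trip and leaving one in your incubator. Perfect survival would give colonies in about 39% of wells. If both do well, blame the sorting or deposition. If only the travelling plate fails, it's the time outside, and if both fail, look at the harvest and serum lot.

I'd sort four plates, since 25% recovery from 240 inner wells gives sixty clones. If the hand-plated cells grow well and you don't need to select on a marker, use limiting dilution from then on, checking early for single colonies.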